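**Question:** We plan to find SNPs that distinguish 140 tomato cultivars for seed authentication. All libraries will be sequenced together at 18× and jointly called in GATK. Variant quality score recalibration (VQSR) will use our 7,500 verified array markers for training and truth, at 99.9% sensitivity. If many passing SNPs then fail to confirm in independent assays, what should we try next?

**Best answer:** Most people would blame a batch effect, but your libraries will all be sequenced together.

I would look at where a reference certified by one method sets the pass mark for another. Certification says that each item is real, although the second method may measure some of them badly. Insist on accepting nearly all of them, and you will also accept errors that resemble the worst.

Your array establishes that the polymorphisms exist, but VQSR learns from your reads at those positions. Poorly mapped or strand-biased markers probably teach it to tolerate artifacts, and the cutoff must fall until only seven or eight markers are rejected. You could be designing assays for cultivar differences that don't exist.

So hard-filter the markers on your own annotations before trusting them. Extract their records from the raw joint calls and remove any with QD < 2, FS > 60, MQ < 40 or SOR > 3, checking those limits against your distributions. Give the survivors to VariantRecalibrator as both training and truth, recalibrate the raw callset at 99.9%, and choose fresh candidates from what passes.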